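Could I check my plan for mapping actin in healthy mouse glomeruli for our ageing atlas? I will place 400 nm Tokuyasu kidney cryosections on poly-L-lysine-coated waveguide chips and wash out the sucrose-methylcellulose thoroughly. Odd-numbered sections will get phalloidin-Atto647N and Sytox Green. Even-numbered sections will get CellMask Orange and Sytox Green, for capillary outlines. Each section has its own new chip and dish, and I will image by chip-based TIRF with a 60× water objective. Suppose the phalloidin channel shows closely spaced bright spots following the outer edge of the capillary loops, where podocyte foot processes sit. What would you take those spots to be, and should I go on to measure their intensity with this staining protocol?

Podocyte foot processes contain concentrated F-actin and line the outer face of the glomerular basement membrane. Cut transversely, they should form a row of spots around each capillary. Their spacing of a few hundred nanometres is near the resolution of a 60× water objective in the far red, so one spot may contain neighbouring processes. Endothelial actin would form a thinner inner lining, and mesangial actin would lie towards the stalk.

A membrane stain could trace the same structures, making spectral crossover worth considering. However, CellMask Orange is applied only to other sections, each with its own new chip and dish, so there is no route for bleed-through or carry-over. Sytox Green is nuclear and spectrally distant from Atto647N. Tissue autofluorescence is weak in the far red and is unlikely to create this pattern.

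Atto647N is somewhat hydrophobic and can contribute background, but general sticking would more plausibly give haze or scattered deposits than regular beads at a known actin-rich site. Thorough washing removes the sucrose-methylcellulose that might hinder staining. Tokuyasu preparation normally uses aldehyde fixation, which preserves phalloidin binding, and sectioning exposes the cytoplasm without detergent. Nothing here calls for a different stain.

The illumination matters more for intensity than for identity. Waveguide mode interference produces stripes or speckle, but these would not selectively follow curved capillary walls. They can nevertheless modulate spot brightness, and coupling efficiency varies between chips. The evanescent field also samples only the lowest part of the 400 nm section, so the signal represents F-actin near the chip surface.

The spots are very probably F-actin in podocyte foot processes, singly or in small groups. Go on to measure their relative intensity with this staining protocol. Use mode-averaged illumination, and normalise to a common fluorescent reference on each chip so that excitation differences are not read as age differences.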